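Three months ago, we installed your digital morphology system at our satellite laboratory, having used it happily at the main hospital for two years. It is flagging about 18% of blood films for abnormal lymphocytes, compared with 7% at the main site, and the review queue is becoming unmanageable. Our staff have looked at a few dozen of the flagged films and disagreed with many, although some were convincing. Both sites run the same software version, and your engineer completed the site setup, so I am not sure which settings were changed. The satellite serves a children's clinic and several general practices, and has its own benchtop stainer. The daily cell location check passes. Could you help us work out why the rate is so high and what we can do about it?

The likeliest cause is the children's samples. Healthy young children often have larger, immature-looking lymphocytes, and viral infections add reactive ones, so some extra flags will be real and others normal for age. Next is the benchtop stainer, since darker or bluer staining can make normal lymphocytes look abnormal. The cell location check only confirms that cells are found, so it won't exclude this. Different flagging thresholds are the third possibility.

First, split both sites' flag rates by age. If adult rates are similar, patient mix is the main explanation. If satellite adults are also high, make paired films from about 20 samples, stain one at each site, and scan both on one analyser. Please also send us both configuration exports so we can compare settings.

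For an age effect, introduce age-specific review criteria agreed with your haematologist. For staining, match the main site's stain, timings and buffer pH, usually 6.8, and use fresh reagents. If settings differ, we can align them. Should all three look fine, scan identical slides on both analysers so we can investigate the optics.

Meanwhile, prioritise films with suspected blasts, cytopenias or marked lymphocytosis, and share the queue with the main site if possible. Before relaxing any threshold, check it against known malignant cases, including childhood leukaemia.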